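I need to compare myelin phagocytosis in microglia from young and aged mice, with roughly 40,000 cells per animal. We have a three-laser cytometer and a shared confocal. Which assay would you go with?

I'd use pHrodo-labelled myelin and read it by flow. It brightens in acidic compartments, so surface-bound myelin contributes little, and 2,000 to 3,000 live cells per sample is enough.

- Plate four wells of 10,000 freshly isolated cells per mouse in a low-attachment 96-well U-bottom plate. Rest them for only about an hour, since culture erodes their in vivo phenotype.
- Use two wells for myelin, one unfed, and one for myelin after 30 min in 10 µM cytochalasin D.
- Start with 10 µg/ml myelin protein for 2 h at 37°C, after checking on spare cells that this isn't saturating.
- Stain for CD11b, CD45 and viability in the same plate to limit losses, then report percent positive and the median fluorescence of positive cells.

The main trap is lipofuscin, which makes aged microglia broadly autofluorescent. Set gates from each animal's unfed well, and choose pHrodo Deep Red if you have a red laser, as background is generally lower there. Start with about six mice per age, process both ages together with one myelin batch, and treat the mouse as the replicate.

Ageing can also alter lysosomal pH, so confirm any difference with a pH-insensitive label and confocal z-stacks. Confocal becomes the better primary assay if you recover too few cells for flow or mainly want to follow myelin breakdown.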